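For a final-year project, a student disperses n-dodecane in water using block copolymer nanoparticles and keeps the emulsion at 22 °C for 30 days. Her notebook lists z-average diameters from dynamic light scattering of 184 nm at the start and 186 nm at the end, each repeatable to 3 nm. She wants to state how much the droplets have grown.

1. What would answering "hardly at all" get wrong?

It assumes that a steady z-average means a steady distribution. Dodecane emulsions can ripen and broaden without shifting that number.

2. What can she check today?

She can retrieve both polydispersities, since a clear increase signals broadening. Without them, she should report coarsening as undetermined.

3. What would settle the question?

She should repeat the storage with initial and weekly analytical centrifugation, which sorts droplets by size, and compare the volume-weighted distributions. Changes in mean, coarse tail and especially width count when they exceed replicate scatter.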